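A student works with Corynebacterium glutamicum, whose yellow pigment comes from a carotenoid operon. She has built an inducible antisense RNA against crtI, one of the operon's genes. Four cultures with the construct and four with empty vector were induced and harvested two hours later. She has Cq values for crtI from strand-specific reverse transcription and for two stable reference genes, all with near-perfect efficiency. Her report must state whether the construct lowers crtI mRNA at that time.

Question 1: When would measuring one gene of this operon be inadequate?

Answer: It would fall short if she wanted to describe the whole carotenoid pathway. Co-transcribed genes can respond differently to a treatment, so that claim would call for following every gene over time, together with pigment per cell.

Question 2: Does that concern apply to her report?

Answer: It does not. Her question is about crtI mRNA at two hours, which is exactly what she measured. The gene is standing in for nothing else, so she can proceed with the data in hand.

Question 3: How should she reach her conclusion?

Answer: She should use the standard comparison. For each culture, she subtracts the mean reference Cq from the crtI Cq to obtain ΔCq. The empty-vector mean minus the antisense mean is the log2 fold change, and a Welch t interval based on the four cultures per group gives its uncertainty. If that interval lies below zero, she reports that the construct lowers crtI mRNA at two hours.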